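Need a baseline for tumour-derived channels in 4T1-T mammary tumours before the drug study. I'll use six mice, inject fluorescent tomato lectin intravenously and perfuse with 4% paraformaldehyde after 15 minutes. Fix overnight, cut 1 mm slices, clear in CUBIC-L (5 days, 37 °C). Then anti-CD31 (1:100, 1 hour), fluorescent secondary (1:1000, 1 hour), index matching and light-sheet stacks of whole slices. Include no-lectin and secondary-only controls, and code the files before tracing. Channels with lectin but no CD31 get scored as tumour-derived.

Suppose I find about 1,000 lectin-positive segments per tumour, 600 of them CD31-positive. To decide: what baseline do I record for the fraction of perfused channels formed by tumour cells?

The arithmetic gives me 40%, but only if both labels had equal access to each vessel. Lectin arrives through the circulation and labels perfused vessels at every depth. The antibodies must diffuse up to 500 µm from a cut face. In one hour each, I would expect useful staining to reach roughly tens of micrometres, perhaps a couple of hundred after delipidation. Millimetre slices usually need days.

An unstained core just 400 µm thick would explain all 400 CD31-negative segments without any tumour-derived channels, and a core at least that thick is likely. Epitope damage from fixation and CUBIC-L could add further false negatives. Neither control would warn me, because both test for unwanted signal rather than missing signal.

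I would record no baseline yet, since the 40% probably consists mostly of unstained host vessels. I would plot the CD31-positive fraction against distance from the nearest face, expecting it to fall towards the centre. Then I would stain for several days per antibody, or use thin sections, and confirm uniform labelling with depth, with normal mammary tissue processed alongside. I would count the remaining CD31-negative channels as tumour-derived only once a tumour marker confirmed their lining.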